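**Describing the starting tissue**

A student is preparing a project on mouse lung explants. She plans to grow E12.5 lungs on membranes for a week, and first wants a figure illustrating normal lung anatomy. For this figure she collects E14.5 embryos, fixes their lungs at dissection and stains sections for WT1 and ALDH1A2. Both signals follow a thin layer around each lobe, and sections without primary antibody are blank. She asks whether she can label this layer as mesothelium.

She can. Caution is needed after roughly a week at an air-liquid interface, when WT1 and ALDH1A2 may no longer trace the surface even in healthy controls. The lungs in her figure, however, developed entirely within the embryo and were fixed on collection. In such tissue both proteins are established mesothelial markers, and a thin outer layer is exactly the pattern expected. She should confirm its position against the nuclear counterstain, choose a representative section with an intact edge, and label the layer as mesothelium in the ordinary way.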